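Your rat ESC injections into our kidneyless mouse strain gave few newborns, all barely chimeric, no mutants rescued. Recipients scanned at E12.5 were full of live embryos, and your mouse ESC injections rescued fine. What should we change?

We should first collect earlier, at E13.5, and titrate the rat cell dose. The likeliest explanation is that strongly chimeric embryos died after your scan, leaving only those with too few rat cells to make kidneys. Rescue needs high chimerism, roughly 30 to 40% in the tail in Osr1 mutants, and such embryos tend to die by about E14.5. The mouse ESC rescue argues against a problem with your strain or the injections.

For the next round, I suggest we inject about three, six or ten cells per blastocyst and transfer each group separately. Collect most litters at E13.5 and the rest at E18.5. Record donor contribution, genotype and kidney formation for every conceptus, including dead ones. Your threshold may differ, so plot kidney number against tail chimerism measured by flow cytometry. Use mouse-specific genotyping primers so that the rat gene cannot disguise a mutant, and rat-specific qPCR on dead tissue, which autofluoresces. Stain the kidney region for the donor marker and Six2, including in nonmutant littermates.

If strong chimeras have kidney rudiments early but are gone by E18.5, late death is the obstacle. An intermediate dose is unlikely to allow both survival and rescue. The surer route is then to harvest the rudiments at E13.5 and culture them on filters for five to seven days, or try grafting them under the kidney capsule of immunodeficient mice for about two weeks.

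If mutants well above that range lack kidneys even early, rat cells are probably failing to fill the niche. This is a real possibility, especially with Sall1 mutants, because rat cells contribute poorly to mouse metanephric mesenchyme. Lowering the dose will not fix that, so we would try another rat line or host mutation, preferably Osr1, which vacates both the nephron progenitor and ureteric bud niches. If the species direction is negotiable, mouse ESCs can form kidneys in Sall1 mutant rats.

If good chimeras are still alive at E18.5, they are probably dying at birth and being eaten, and caesarean delivery will recover them. Plan on fetal or newborn tissue in any case if yours is a Sall1 null, since even pups with rescued kidneys generally fail to suckle.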